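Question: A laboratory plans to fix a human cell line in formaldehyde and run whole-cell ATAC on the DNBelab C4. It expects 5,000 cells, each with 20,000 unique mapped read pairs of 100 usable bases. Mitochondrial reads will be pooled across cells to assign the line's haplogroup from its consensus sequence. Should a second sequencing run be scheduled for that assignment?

Model answer: A fixative familiar from another platform is being paired with different amplification chemistry, and such transfers can cost yield if the treated template is harder to copy. On C4, formaldehyde gives roughly 10–20% mitochondrial fragments, against 60–70% with cold methanol, perhaps because crosslinks hamper PCR.

That loss may well occur here, but it changes an answer only when coverage becomes limiting, as it can in individual cells. These reads are pooled. Even at 10%, the 100 million pairs supply a billion mitochondrial bases, or about 60,000× across a 16.6 kb genome. A consensus needs only a tiny part of that.

No second run is needed. Keep the preparation, align to a reference with nuclear copies of mtDNA masked, and assign the haplogroup from the pooled consensus.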